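The few millimetres beside the red cells on a blood-separating strip yield more protein than plasma farther along. Nobody knows why, but moving the scissors changes the apparent concentration in the same blood.

A hole in a young minipig's skull also samples selectively. As bone remodels, labelled brain sites can slip beneath its edge and seem to have faded. In both cases, observing a different part masquerades as a different result.

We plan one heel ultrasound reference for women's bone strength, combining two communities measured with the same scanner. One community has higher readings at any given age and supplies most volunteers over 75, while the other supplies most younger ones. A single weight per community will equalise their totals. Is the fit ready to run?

Here too the sampled portion moves, and trends follow whatever comes into view. Advancing age acts like the moving scissors or skull opening, bringing in the community with higher readings. We should suspect understated bone loss, making typical older women from the other community look abnormal.

Equal totals do not prevent this, because a pooled age curve can absorb changing membership and even stray beyond the groups' own curves. That is the probable reason why pooled GLI 2023 lung equations exceed every 2012 prediction of forced vital capacity after about 78 in women and 91 in men of average height, so that switching lowers percent predicted.

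Before adopting the bone curve, calculate each community's share of weight × count in every age band, and plot separate fits beside the pooled one. If the pooled decline is shallower than both, average the separate curves in fixed proportions across the ages both cover.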